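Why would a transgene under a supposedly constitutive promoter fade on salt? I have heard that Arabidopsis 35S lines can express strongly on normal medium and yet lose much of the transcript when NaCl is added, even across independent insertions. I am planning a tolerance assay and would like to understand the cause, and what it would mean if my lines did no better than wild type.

The drop is known for willow SmAP2-17 and likely hides its protective effect, but the cause is unsettled. A salt-induced host microRNA is one possibility, and silencing unrelated to that microRNA is another.

You can check your gene without knowing the cause. Run replicated qRT-PCR on at least three lines, with and without your assay's salt treatment. Using stress-stable references, take ΔCt = Ct(transgene) − mean Ct(references), then retention = 2^−(salt ΔCt − control ΔCt). If retention falls across lines beyond replicate variation, treat a lack of tolerance as inconclusive.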